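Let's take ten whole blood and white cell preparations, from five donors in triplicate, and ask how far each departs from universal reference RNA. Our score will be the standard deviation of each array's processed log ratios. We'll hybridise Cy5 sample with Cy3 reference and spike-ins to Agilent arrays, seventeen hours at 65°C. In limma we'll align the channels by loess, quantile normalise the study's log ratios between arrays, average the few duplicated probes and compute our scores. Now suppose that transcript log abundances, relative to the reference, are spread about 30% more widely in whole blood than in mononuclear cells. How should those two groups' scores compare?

We should get almost identical scores for the two groups, despite the real 30% difference.

We might expect whole blood to score about 1.3 times as high, so we need to ask whether that wider spread survives processing. Loess removes intensity-dependent dye bias and should leave most of it intact. Quantile normalisation, however, ranks each array's log ratios and replaces each with the average value at that rank across arrays. Every array then holds the same set of numbers, merely assigned to different probes. Because a standard deviation ignores which probe holds which number, every array has the same one. Averaging the few duplicated probes restores only tiny differences, and more donors or replicates cannot recover what we have erased.

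To see the difference, we should compute our scores from the loess-corrected log ratios, without quantile or scale normalising them between arrays, and use the spike-ins and triplicates to check that technical spread is comparable. Whole blood should then score roughly 30% higher, or somewhat less once measurement noise is included.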